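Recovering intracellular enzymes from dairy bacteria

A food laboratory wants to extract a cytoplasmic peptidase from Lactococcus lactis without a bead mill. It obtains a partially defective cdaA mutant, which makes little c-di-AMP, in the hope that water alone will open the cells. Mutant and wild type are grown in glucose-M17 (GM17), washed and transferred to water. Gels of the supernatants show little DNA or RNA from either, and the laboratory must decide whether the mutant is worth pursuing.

Regrow both strains in unsalted glucose-yeast extract (GY) broth before judging the mutant. Cells low in c-di-AMP can withstand water after growth in GM17, heart infusion or salted broth, yet burst readily after growth in GY. Washing does not erase this history, probably because growth conditions set the turgor that cells bring to the shock.

A liter of GY contains 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4. Inoculate it 1:100 from GM17 starters and incubate without shaking at 30°C to an OD600 near 0.5. Wash and shock as before, spin within a minute, and compare equal volumes of supernatant. Stronger DNA and rRNA bands from the mutant indicate greater lysis. Separate mutant cultures grown with 0.05-0.2 M NaCl serve as rescue controls and should release less.

The evidence for this medium effect is narrow and qualitative, and the responsible feature of GY is unknown. Compare GM17 and GY for the strain in hand, and measure peptidase activity directly before predicting a yield.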